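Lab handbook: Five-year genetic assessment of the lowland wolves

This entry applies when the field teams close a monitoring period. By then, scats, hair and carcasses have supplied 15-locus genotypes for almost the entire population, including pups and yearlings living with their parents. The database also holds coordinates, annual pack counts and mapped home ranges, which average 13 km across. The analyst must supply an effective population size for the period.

1. Remove one member of each first-degree pair only within about 13 km. Wider removal should theoretically raise sibship estimates, yet doubling the distance can cut them by roughly a third or more in near-complete samples.
2. Run COLONY's full likelihood, then repeat at 10 and 25 km, recording estimates and sample sizes. The effect is sparsely documented and needs checking locally.
3. Favour the distance whose estimates track pack counts across periods, because these approximate demographic effective size. During growth, use each period's final years, which dominate the sample.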